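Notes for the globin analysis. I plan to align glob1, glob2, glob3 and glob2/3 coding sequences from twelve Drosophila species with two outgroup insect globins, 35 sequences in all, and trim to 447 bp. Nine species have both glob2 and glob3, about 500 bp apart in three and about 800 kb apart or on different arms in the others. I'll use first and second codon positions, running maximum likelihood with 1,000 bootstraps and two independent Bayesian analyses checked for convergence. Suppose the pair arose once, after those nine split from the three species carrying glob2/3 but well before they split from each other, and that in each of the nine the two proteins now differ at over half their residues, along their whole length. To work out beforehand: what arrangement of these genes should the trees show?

A single duplication before the nine species diverged means that each glob2 shares a more recent ancestor with the other glob2 genes than with its own glob3 partner. I need to see whether anything would overwrite or obscure that history.

My first thought is gene conversion in the three species whose copies lie only 500 bp apart. Conversion could make the two genes pair by species and mimic separate recent duplications. To do that, though, it would have to homogenise a substantial part of the alignment. These proteins differ at over half their residues along their whole length, leaving no sign of a large, recently converted tract. A short or ancient exchange is unlikely to outweigh the remaining signal.

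I also wonder about saturation and long-branch attraction, since I retain only 298 sites from rapidly diverging genes. Dropping third positions removes the most saturated sites, and model-based methods help with unequal rates. The duplication also came well before the species splits, giving each copy time to accumulate its own shared changes. I would expect limited information to weaken short branches within each group, and perhaps the placement of glob2/3, much more than the separation of glob2 from glob3.

So I expect one clade of nine glob2 sequences and another of nine glob3 sequences, each roughly following the species tree and including the tandem copies regardless of their spacing. Those two clades should be sisters, with the three unduplicated glob2/3 sequences outside their joint clade. The twelve glob1 sequences should form a separate group, with the outgroup globins providing the root. Both methods should recover the two paralogue clades, although the deepest and shortest branches may have only modest support.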